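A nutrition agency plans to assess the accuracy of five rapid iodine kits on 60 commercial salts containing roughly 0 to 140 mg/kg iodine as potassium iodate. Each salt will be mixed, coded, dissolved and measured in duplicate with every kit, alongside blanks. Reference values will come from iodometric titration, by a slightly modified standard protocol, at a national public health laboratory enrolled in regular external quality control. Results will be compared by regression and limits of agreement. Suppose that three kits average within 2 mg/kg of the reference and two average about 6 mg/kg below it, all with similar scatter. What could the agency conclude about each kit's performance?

Let's start with what the titration responds to. Iodate releases iodine from acidified iodide, and we measure the thiosulfate needed to consume it. Other oxidants, air oxidation or weakened thiosulfate could make the reference read high. Could the two low kits therefore be the accurate ones?

For that, we would need a reference bias of about 6 mg/kg, which is 20% at 30 mg/kg, together with three kits erring upwards by nearly the same amount. Regular external quality control makes such a bias unlikely, and a slight protocol modification gives us little reason to suspect it. With no iodate present, a background signal would also show in the blanks or unfortified salts. A shared oxidant could fool several methods, but commercial salt is unlikely to contain enough across 60 products. Whatever the reference does, the gap between the kit groups remains.

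We should also ask whether the averages hide a dependence on concentration. A 6 mg/kg deficit could be a constant offset, a proportional loss or flattening near 140 mg/kg. These have different consequences near a 15 mg/kg threshold, and the planned regression and difference plots will distinguish them.

The agency can conclude that three kits show little average bias on these iodate-fortified salts, while two under-read by about 6 mg/kg with similar scatter. We would favour the three, provided their limits of agreement suit the intended use. If the deficit persists near the legal minimum, the other two will wrongly fail some adequate salts and should be recalibrated.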